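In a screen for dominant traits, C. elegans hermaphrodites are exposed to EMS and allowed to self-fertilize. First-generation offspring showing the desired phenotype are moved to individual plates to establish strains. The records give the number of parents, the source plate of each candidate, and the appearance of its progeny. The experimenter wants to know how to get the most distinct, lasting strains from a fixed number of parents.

Suppose a lesion becomes a mutation after k divisions, where k varies, and n germline divisions remain before fertilization. If k exceeds n, fixation occurs in the embryo, so a mutant-looking F1 may not transmit. Customary late L4 or adult treatment makes n small; earlier treatment enlarges it. Meanwhile, each division of delay roughly halves the mutant share of the germline, keeping jackpots modest. Hence, give EMS to young larvae, around L2. This model is inferred from inheritance and does not establish the best larval stage, so verify each candidate through its F2.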